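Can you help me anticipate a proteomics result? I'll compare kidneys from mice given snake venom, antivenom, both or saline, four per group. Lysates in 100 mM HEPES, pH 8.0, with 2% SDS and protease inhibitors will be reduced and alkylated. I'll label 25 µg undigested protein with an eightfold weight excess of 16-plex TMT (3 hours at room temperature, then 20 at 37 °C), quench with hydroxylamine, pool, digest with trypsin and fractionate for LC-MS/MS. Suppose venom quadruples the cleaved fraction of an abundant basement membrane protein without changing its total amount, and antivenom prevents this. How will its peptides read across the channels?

Standard TMT labelling relies on digestion giving every peptide a free amine. Here, only lysines and N-termini present before digestion are tagged, including those created by cleavage. Trypsin then cuts essentially only after arginine, and internal peptides lacking lysine carry no reporter.

Intact proteins could label incompletely, but SDS denaturation, amine-free buffer and prolonged exposure to excess reagent should leave little unreacted. A shortfall shared across channels would cost signal without shifting ratios appreciably.

Basement membrane is also less soluble than typical cellular protein. If cleavage greatly improved extraction, all its peptides would rise together. This matters chiefly for crosslinked collagen IV, while SDS with reduction should recover most other components.

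The protein's lysine-containing internal peptides should therefore read about equally across all sixteen channels. The tagged peptide starting at the cleavage site, if of detectable length, should rise about fourfold with venom alone, somewhat less with co-isolation, and remain at baseline with saline, antivenom or both agents. A tagged peptide spanning the site will fall according to the starting cleaved fraction: a change from 5% to 20% lowers it only about 16%. Search with semi-specific ArgC rules and read the new terminus separately, because protein averaging will hide it.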